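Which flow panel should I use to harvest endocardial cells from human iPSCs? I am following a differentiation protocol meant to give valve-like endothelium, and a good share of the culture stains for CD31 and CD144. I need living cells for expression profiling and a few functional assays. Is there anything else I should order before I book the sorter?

CD31 and CD144 are shared by endocardial and vascular endothelium, and even valve protocols produce both. Your current panel would therefore give you a blend. In human fetal heart expression data, LEPR favors endocardium, including the valve lining, while CLDN5 is essentially confined to the vascular side.

Order antibodies to those two, making sure that they bind outside the cell. Many CLDN5 antibodies target the cytoplasmic tail and leave all living cells unstained, so try yours on unfixed vascular endothelium. Skip NPR3, which labels chamber endocardium and misses the valve cells you want.

At the sorter, select viable singlets, then CD144+ events, and display LEPR against CLDN5. Place each threshold using a fluorescence-minus-one tube. Collect LEPR+ CLDN5− cells for your assays and CLDN5+ cells as a vascular reference.

Evidence for the sort itself is still thin, so check your fractions by qPCR. ART4 and TMEM108 should favor the first, and A2M and PREX2 the second. Report the product as endocardial-enriched, since this panel cannot tell valve from chamber.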